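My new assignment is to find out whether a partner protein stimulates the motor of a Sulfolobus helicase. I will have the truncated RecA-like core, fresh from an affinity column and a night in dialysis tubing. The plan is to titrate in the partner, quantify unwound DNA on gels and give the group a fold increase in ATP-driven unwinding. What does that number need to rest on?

A fold increase in ATP-driven unwinding means little unless ATP drives my baseline. I therefore need the core alone, with and without ATP, before any titration. If it already needs ATP, I can proceed.

If it unwinds without ATP, I will be tempted to blame a stray enzyme or call it passive melting. Either verdict would be premature. The thioredoxin-tagged Wildcat Gp80 core, from a phage, behaves that way in vitro after one night of dialysis and needs ATP after more. Co-purifying nucleotide is the leading guess, and I cannot assume that an archaeal core is exempt.

In that case, I will dialyze half again in fresh buffer, with the other half just as cold beside it. There is no established duration, so I will steer loosely by A260/A280 going from around 1 to around 0.6. After checking the protein by 12% SDS-PAGE, I will assay matched concentrations with and without 4 mM ATP.

Dependence in the redialyzed half alone would expose the problem without identifying its source. That half would then supply every point in my partner titration.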